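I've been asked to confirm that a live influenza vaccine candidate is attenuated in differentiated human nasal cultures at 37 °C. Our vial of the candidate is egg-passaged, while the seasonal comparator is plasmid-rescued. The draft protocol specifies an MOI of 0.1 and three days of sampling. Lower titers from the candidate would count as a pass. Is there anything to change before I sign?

I could get a false pass here. A passaged isolate can underperform a rescued virus in these cultures at 0.1 and 0.01 while drawing level at 0.001, and our candidate might do likewise. I'll run those three doses in triplicate and rest the verdict on 0.001. If it struggles only at the heavier doses, my money is on something in the vial, with defective interfering particles my first suspect. The curves can't settle that bet. In that event I won't certify attenuation, and I'll test an independently made, sequence-matched lot alongside ours at 0.001 and 0.1.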